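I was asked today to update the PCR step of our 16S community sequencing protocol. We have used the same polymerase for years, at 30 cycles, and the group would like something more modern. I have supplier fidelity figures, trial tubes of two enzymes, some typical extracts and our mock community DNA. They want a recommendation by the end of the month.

My first thought is to buy the highest fidelity, but what would that gain? Denoising already cuts base errors about tenfold. I should worry more about chimeras, made when partial products prime on related genes, because software leaves many behind. A more accurate enzyme can make several times more of them, and the fidelity figure won't warn me.

Could I just compare how much our caller discards? No, because a small loss could mean poor detection. I need known sequences.

So I'll put the mock and extracts through all three enzymes at 20, 25 and 30 cycles. From the mock references I'll generate every two-parent hybrid. Any read at least three bases nearer to a hybrid than to its best reference counts as chimeric, and I'll express those as a percentage of all reads. The others give me base errors before and after denoising. I'll also check what share our caller catches.

I'll recommend whichever combines few chimeras, low denoised error and enough product, at its lowest usable cycle number. If we switch, we'll need a fresh quality baseline.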